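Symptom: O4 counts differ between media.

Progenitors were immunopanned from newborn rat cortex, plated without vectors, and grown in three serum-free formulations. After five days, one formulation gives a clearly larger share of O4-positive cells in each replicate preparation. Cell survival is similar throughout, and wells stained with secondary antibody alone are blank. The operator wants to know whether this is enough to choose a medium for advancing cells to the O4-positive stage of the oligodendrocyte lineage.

Diagnosis: The difference can be read at face value. O4 becomes misleading when Sox10 is forced on in adipose stromal cells, because that factor induces the antigen without completing conversion. Such cultures need scoring by myelin-associated glycoprotein and shape after at least three to four weeks. These cortical progenitors received no transgene, so O4 reflects their ordinary development.

Action: Calculate 100 × O4-positive cells / intact nuclei for each well, compare media across the independent preparations, and choose the best performer. The five-day endpoint can stay.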